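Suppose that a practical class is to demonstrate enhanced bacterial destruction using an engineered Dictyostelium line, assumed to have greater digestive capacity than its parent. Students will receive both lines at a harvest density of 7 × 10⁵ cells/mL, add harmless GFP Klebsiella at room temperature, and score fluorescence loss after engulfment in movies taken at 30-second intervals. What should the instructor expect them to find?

The demonstration relies on outdoing a reference that is already excellent. Extra capacity shows up poorly in such circumstances, since only a small part of the measuring range remains available to it.

The parent will remove the signal in 3–5 minutes, or six to ten frames. The students' curves may well overlap, teaching them that the engineered line is no better.

The instructor should slow the parent before asking anyone to detect an acceleration. Growth to 2–5 × 10⁶/mL can bring its half-life to approximately 17 minutes without visibly reducing uptake. Before term, test the parent across that range, and choose the lowest density giving a 15–20 minute median with normal feeding. Rehearse the comparison there, and supply both lines at that same density on the day.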